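Around the molt, a shore crab's pericardial organs become almost transparent and tear easily. Their ecdysis-triggering hormone occupies a few small regions, so a dissection that misses these yields very little, whether or not any was secreted. In general, a measurement made after recovery reflects both what was present and what the handling spared.

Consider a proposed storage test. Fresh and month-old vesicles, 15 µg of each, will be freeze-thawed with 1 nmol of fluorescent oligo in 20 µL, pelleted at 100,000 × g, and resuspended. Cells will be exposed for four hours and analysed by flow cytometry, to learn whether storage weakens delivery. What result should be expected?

Both samples must pass through a recovery step before they are compared, and heavy losses there can swamp the difference being sought. Pelleting corresponds to dissection, and loaded vesicles to the hormone-rich regions. Both groups may well read near background, suggesting that neither batch works or that storage makes no difference.

How severe the loss is must be known from vesicle work itself. At about 15 µg, ultracentrifuging just once can eliminate nearly all associated oligo signal, probably because little of the prep is retrieved. An organ can be inspected for completeness, but so small a pellet cannot be judged by eye. Unless recovery has been measured, omit the spin and apply each complete mixture in a final 250 µL. Subtract the fluorescence produced by 4 µM free oligo, then compare fresh with stored.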